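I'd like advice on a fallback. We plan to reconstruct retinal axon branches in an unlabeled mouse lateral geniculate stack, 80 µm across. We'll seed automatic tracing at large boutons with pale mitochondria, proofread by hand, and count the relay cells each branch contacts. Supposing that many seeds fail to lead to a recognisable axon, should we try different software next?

Your starting points all get their identity from one trait, and if other cells share it, some will behave unlike your target. In the brown fat of cold-exposed mice, a standard macrophage marker also picks up dendritic cells, which probably explains much of the apparent macrophage division.

Some of your seeds could likewise be F2 boutons, which grow from interneuron dendrites. The software would then be right to find no axon, and forcing a connection could create false retinal branches. Labs report mixed results on this overlap, so test it in your own images.

Audit the seeds before changing programs. Size and pale mitochondria don't guarantee retinal origin, because F2 boutons can show both. Look over each seed's full surface, and mark it F2 if it receives synapses besides making them. Follow the others manually. A parent dendrite with presynaptic sites indicates an interneuron, and truncated cases stay unresolved. Reseed only from boutons whose axons have consistently pale mitochondria.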